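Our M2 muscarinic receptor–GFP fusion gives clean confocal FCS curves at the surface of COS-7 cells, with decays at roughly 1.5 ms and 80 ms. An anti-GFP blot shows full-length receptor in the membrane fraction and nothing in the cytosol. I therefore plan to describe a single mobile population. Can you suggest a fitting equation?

Your blot argues against free GFP, but the membrane fraction also contains intracellular membranes. Receptors on those can diffuse through the focus in about a millisecond. A single-population fit would absorb their motion into blinking and assign them to the surface.

Allow for both locations:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τ2D) + f/((1 + τ/τ3D)√(1 + τ/(s²τ3D)))] + G∞

Hold s, the focal elongation, at its calibrated value. Begin with τ2D at 80 ms, τ3D at 1.5 ms, and the photophysical time τT at 5–10 µs, keeping that last one in microseconds.

The deciding experiment is to open the pinhole to twice its diameter. A longer τ3D indicates diffusion, whereas an unaffected one calls for a blinking term. Focusing deeper into the cell should also increase the fast amplitude f. When comparing against a blinking fit, trust weighted residuals over adjusted R².

This behavior is established for few receptors, so confirm it on several cells before calling yours fast intracellular diffusion.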